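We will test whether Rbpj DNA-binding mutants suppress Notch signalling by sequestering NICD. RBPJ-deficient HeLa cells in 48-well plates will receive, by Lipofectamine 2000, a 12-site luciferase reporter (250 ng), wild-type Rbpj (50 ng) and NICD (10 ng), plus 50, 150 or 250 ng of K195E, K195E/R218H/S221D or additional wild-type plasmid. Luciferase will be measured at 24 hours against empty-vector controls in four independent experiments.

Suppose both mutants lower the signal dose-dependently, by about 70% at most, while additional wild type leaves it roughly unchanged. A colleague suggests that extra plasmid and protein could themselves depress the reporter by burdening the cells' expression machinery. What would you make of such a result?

The informative detail is the additional wild-type arm, titrated at the same 50, 150 and 250 ng as the mutants. It imposes the same extra DNA and, assuming a shared vector, the same promoter load and a protein of the same length, differing by only one or three residues.

Burden is reasonable to consider, since the top dose takes the plasmid total from 310 to 560 ng, a substantial amount for a 48-well transfection. But competition for transcription or translation should depress the reporter in the wild-type wells too, and it does not. To explain a 70% fall, these point mutants would have to be far more costly to express than wild type, or extra wild type would have to stimulate the reporter just enough to cancel its burden at every dose. Neither is likely, particularly with only 10 ng of NICD plasmid to supply the activator.

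The pattern is what sequestration predicts. At the top dose, mutant plasmid exceeds wild type fivefold, so much of the NICD would enter complexes that bind the reporter poorly. Extra wild type also binds NICD, but those complexes can still activate transcription.

I would read the result as specific, dose-dependent dominant-negative activity of both mutants, consistent with their diverting NICD and its associated coactivators away from DNA. The design already answers the colleague's objection, and the experiment can go ahead as planned.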